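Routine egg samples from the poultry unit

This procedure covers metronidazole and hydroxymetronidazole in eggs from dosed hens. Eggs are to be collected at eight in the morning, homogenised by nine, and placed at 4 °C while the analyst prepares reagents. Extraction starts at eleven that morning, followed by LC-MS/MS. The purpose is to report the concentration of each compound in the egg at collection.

1. Confirm the timing. Weeks of refrigeration strip these residues from homogenised egg, with over half the drug and about three quarters of the metabolite typically gone in a month. Samples that must wait therefore need freezing at −20 °C and analysis within a month. Here the wait is two hours, which leaves little time for loss.

2. Chill the homogenates as planned, since same-day extraction makes freezing unnecessary.

3. Add internal standards, extract and quantify normally. Report the results as concentrations at collection, with no storage adjustment.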